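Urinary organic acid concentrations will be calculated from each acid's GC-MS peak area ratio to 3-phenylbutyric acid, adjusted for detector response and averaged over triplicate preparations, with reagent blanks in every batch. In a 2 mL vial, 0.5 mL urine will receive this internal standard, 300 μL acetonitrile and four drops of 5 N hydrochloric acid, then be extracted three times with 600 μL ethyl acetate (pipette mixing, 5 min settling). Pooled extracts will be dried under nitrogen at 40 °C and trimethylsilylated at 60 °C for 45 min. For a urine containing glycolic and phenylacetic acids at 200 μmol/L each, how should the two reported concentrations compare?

I'm relying on the internal standard to cancel preparation losses, which works only if each acid is lost in the same proportion. Correcting for detector response does nothing for material that never reaches the detector.

Phenylacetic acid closely resembles 3-phenylbutyric acid, and once protonated, both should extract almost completely. Glycolic acid is tiny and hydroxylated, and prefers water even when uncharged. If I take a rough partition coefficient of 0.1 to 0.2, three extractions at about 1.2 volumes each recover only 30 to 50%. Acetonitrile may help somewhat, but there is no saturating salt, and pipette mixing may fall short of equilibrium. Triplicates will repeat this loss, and blanks cannot reveal it.

Could evaporation of phenylacetic acid even things out? It would have to lose half or more relative to the standard, which seems unlikely at 40 °C if drying stops promptly.

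I therefore expect phenylacetic acid to read near 200 μmol/L and glycolic acid much lower, roughly 60 to 100 μmol/L and possibly less. To make them agree, I would carry calibrators in a urine-like matrix through the whole procedure, or add isotope-labelled glycolic acid before extraction.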